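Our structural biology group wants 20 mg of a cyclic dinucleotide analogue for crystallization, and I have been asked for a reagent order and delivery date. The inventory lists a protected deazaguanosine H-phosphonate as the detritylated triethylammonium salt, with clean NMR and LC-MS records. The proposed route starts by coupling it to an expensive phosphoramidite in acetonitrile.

My date depends on that salt dissolving. If it does not, extra pyridinium trifluoroacetate or ethylthiotetrazole will not save the coupling. I will therefore budget for acid treatment despite the absent DMT: 10 minutes in dichloromethane with 10 equivalents of water and 9 of dichloroacetic acid, followed by 18 of pyridine. After evaporation and three dry acetonitrile co-evaporations, the unwashed residue should dissolve better and couple with 1.3 equivalents of amidite without added activator. Precedent is sparse, so I will confirm this on a little material before promising delivery.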